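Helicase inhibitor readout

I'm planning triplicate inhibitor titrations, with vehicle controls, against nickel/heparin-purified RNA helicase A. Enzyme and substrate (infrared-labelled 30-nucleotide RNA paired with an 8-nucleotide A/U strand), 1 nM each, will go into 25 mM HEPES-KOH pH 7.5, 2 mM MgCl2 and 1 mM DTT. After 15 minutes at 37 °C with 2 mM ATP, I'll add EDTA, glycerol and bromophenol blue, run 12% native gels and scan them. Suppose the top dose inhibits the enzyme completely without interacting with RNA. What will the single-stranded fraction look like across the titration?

You would expect the single-stranded fraction to fall with dose, reaching a low background at complete inhibition. That requires the duplex to stay paired when the enzyme is inactive.

Eight A/U pairs will not manage that here. Their pairing free energy at 37 °C is only roughly −2 to −3 kcal/mol, implying a dissociation constant in the millimolar range, at least a million times your 1 nM strand concentration. The 2 mM magnesium cannot close that gap. Any preannealed duplex will separate within seconds, and it will not appreciably re-form in the EDTA stop mix or on the gel.

The labelled RNA will therefore be essentially all single-stranded in every lane, from vehicle to top dose. The titration will be flat, making an effective inhibitor look inactive.

Switch to a mixed-sequence duplex of roughly 16–20 base pairs with about 50% GC, keeping a 3′ overhang for helicase loading. Before titrating, confirm that it survives 15 minutes at 37 °C in no-enzyme and no-ATP controls, alongside a heat-denatured marker.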